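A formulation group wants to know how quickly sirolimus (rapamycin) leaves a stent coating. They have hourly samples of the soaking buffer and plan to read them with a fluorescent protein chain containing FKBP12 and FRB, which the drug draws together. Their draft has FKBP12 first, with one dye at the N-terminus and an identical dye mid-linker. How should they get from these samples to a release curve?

**1. What should change before any samples are read?**

They should keep only the N-terminal dye and follow it with about eight flexible residues, FRB, about fifteen flexible residues and FKBP12. The signal comes from relief of tryptophan quenching, which needs close contact. FRB has four tryptophans to FKBP12's one, so it belongs beside the dye.

**2. Wouldn't two dyes resolve smaller concentration differences?**

Although double labelling helps some antibody sensors, here it can shrink the response, possibly because the dyes quench each other even with drug bound. Extra quenching helps only if binding releases it. The evidence covers just one linker position, so a direct comparison is worthwhile if resources allow.

**3. How does fluorescence become a release curve?**

They should titrate standards in the soaking buffer, include a solvent control and fit a four-parameter logistic curve. Samples are diluted onto its steep part, and the interpolated concentrations are corrected for dilution and withdrawn volume to give cumulative release. Brightening may be only about one and a half times, so replicates matter.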